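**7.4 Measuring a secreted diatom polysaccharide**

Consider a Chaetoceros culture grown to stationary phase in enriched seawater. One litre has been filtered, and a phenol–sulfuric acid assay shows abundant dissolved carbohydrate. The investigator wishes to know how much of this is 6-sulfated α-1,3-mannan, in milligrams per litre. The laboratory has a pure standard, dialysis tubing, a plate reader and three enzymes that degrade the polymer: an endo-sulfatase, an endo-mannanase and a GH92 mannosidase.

The decisive operation comes before any enzyme is added. Dialysis removes salt but leaves the target among other exuded polymers, where digestion may fail altogether. Neither fresh enzyme nor plentiful carbohydrate makes the resulting zero trustworthy. The glycan must first be enriched by anion exchange.

**Separation.** Apply filtered medium to the resin; 200 mL can be enough for a strong producer. Many anionic glycans leave the column by about 1.2 M NaCl, whereas the mannan emerges near 2 M. A 1.35 M wash followed by a 2.5 M elution is therefore a sensible starting point. With an unfamiliar strain or resin, collect a series of salt steps and identify mannose-rich fractions by acid hydrolysis. Desalt the eluate.

**Digestion.** Incubate with an excess of the three enzymes (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and calcium-supplying sea salts. Prepare a parallel tube with heat-inactivated enzymes.

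**Detection.** The principal product is mannose-6-sulfate, so a reducing-sugar reagent such as PAHBAH is appropriate. An assay for free mannose requires an additional, exo-acting mannose-6-sulfate sulfatase. On fluorophore-assisted electrophoresis, the first two enzymes should give an oligosaccharide ladder, which GH92 converts to the sulfated monomer.

**Calculation.** Convert the control-subtracted signal to mass using digested standard, then apply

C = m / (R × V),

where m is the mannan mass in the whole eluate, V is the culture volume loaded and R is the fractional column recovery of a known amount, typically about 0.8. Preparative yields can seriously underestimate C.

**Interpretation.** Test any negative by adding standard to both purified sample and buffer. A weaker increase in the sample means further purification is needed. "Not detected" requires enrichment, a suitable readout and good spike recovery; otherwise the result is "inconclusive." Differently structured mannans remain possible.

The inhibitor is unidentified, and support for both the inhibition and quantification across species is narrow. Spike and recovery checks should therefore accompany each new organism.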